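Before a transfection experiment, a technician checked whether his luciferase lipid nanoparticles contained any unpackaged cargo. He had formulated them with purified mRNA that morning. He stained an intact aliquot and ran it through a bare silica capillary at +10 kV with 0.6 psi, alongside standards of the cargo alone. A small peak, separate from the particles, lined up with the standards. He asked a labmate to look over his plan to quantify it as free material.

Rejecting this run for hidden overlap would throw away a sound measurement. That concern applies to plasmid formulations, where free DNA migrates with the stained particles under normal polarity and pressure. Separating those calls for suppressed electroosmotic flow and about −10 kV at 0.6 psi.

These particles carry mRNA, whose free form resolves on bare silica at exactly the settings he chose. The labmate should approve the plan. He can keep the positive voltage, integrate the separate peak and read its concentration from mRNA standards in a matching matrix.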